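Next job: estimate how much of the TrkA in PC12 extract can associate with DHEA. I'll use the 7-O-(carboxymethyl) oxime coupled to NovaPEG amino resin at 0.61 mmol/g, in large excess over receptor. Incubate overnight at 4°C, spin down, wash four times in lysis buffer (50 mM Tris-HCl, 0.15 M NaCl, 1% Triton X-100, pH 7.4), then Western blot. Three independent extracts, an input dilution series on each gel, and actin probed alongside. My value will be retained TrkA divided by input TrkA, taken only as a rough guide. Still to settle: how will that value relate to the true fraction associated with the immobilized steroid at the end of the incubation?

I am comparing two samples with different histories. The input goes straight onto the gel, whereas the retained TrkA has to survive four washes and then be recovered from the resin. The dilution series corrects for the blot's response, but losses from the beads affect only the numerator and cannot cancel.

Dissociation during washing is the obvious loss. Each wash removes free receptor, and Triton micelles can compete for the steroid. As a rough illustration, losing 10% per wash leaves about two thirds, while losing 30% leaves a quarter. The dense ligand should encourage rebinding and soften this, so I would not assume a severe loss, but I cannot size it without knowing the escape rate. Lost beads and incomplete elution push the same way. The large excess of resin prevents capacity from being limiting, but does not guarantee recovery.

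In the other direction, TrkA might stick to the resin regardless of the steroid. To reverse the bias, this background would have to exceed all the real complex lost during handling. A hydrophilic PEG support binds little protein, and four washes in 0.15 M salt and 1% Triton should remove most trapped extract and weak adsorption, including that to leftover amines. I therefore expect it to be minor unless the pull-down is barely detectable. Little or no actin on the beads would argue against general carryover, while capped, steroid-free resin would test TrkA itself.

I expect your ratio to underestimate the fraction associated with the immobilized steroid at the end of the incubation. Once corrected for the proportions loaded, it is a reasonable rough lower estimate, representing the TrkA that both bound and survived washing. Blotting the first unbound supernatant and the washes would show how large the shortfall is.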